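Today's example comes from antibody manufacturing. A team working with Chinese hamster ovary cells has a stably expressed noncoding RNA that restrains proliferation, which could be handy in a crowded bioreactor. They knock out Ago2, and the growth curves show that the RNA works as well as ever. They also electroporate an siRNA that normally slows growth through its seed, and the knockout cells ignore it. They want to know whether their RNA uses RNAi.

Deliver your positive control the way you deliver the RNA you are studying. For this team, that means stably expressing at least two shRNAs known to act through their seeds in hamster cells, plus a scrambled one. Keep the backbone, drug selection and culture time comparable. Make sure everything is expressed, and judge each construct against its negative control in the same genotype.

Why wasn't electroporation enough? Ago2 is famous for slicing, but a seed can repress without any cutting, so the other Argonautes can do the job. You can lose the response to a synthetic duplex and keep the response to an expressed hairpin. Continuous supply might help those other proteins load, although that remains a hypothesis.

Now cover up the result you care about and look at the hairpins. Have they gone quiet in the knockout? Then a transcript that still works gives you an argument against RNAi. Are they still active, or did you skip them? Then you know that your transcript can do without Ago2 in these cells, and RNAi is neither excluded nor demonstrated.

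With active hairpins, take out Ago1 and Ago3 too, and run the controls again. Watch Ago4, because it can climb. Try a different cell line as well. And please don't call a Dicer or Drosha knockout RNAi-free, since transcript fragments can bypass both.

Finally, see what is loaded. Use the T6B peptide to collect all four Argonautes, and sequence their cargo, with empty-vector cells for comparison. Count your transcript's reads of 18–25 nucleotides as a fraction of total reads. Read off positions 2–7 for the seeds, and try the commonest fragments as siRNAs. If you have applicable seed-toxicity scores, compare endogenous RNAs that rise and fall, remembering that this gives only a correlation.

Will hamster cells show this delivery gap? The evidence is thin and labs report different things, so put siRNA and hairpins side by side and find out.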